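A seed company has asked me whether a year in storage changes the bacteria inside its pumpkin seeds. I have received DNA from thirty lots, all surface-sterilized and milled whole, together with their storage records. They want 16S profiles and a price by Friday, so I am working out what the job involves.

Ordinarily I would quote for a V4 run, but those primers also copy plastid and mitochondrial genes, and milled seed is overwhelmingly plant. At 1% bacterial reads, getting 10,000 useful ones would cost me a million.

My quote therefore needs a pilot stage. I will amplify V5–V7 with the chloroplast-discriminating pair 799F/1193R, gel-purify the bacterial band to exclude the longer mitochondrial one, and sequence it. This has an uneven record across labs and tissues, sometimes removing virtually all host and sometimes leaving more than nine reads in ten. Only classified pumpkin reads can settle which applies.

Should host remain abundant, I will order blocking oligos against the rRNA genes of the organelles I find. They need perfect pumpkin matches, poor bacterial matches, and 3′ C3 spacers so polymerase cannot extend them. They belong in the first PCR, with concentration and annealing temperature tuned together.

Three extracts sequenced with and without blockers, plus a blank, will show the gain and any obvious taxon losses. I can then price the full run from the lowest bacterial share.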